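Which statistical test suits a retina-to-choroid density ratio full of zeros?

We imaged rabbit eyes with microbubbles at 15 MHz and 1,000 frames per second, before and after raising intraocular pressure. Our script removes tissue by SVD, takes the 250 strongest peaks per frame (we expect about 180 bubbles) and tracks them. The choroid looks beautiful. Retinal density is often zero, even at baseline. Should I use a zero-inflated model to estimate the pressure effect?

Hold off on modeling, because your script may be creating those zeros. Choroidal bubbles, clutter and noise can fill all 250 places, probably displacing dim retinal echoes even though you expect fewer bubbles than that.

Rerun one baseline recording with only the peak limit removed. If connected retinal vessels stand out against the vitreous, processing erased them. Don't calculate ratios from that map, since it also admits false localizations.

For usable densities, clean the data before localizing:

1. Register frames by phase correlation, then apply SVD to about 800 frames, cutting at the singular value curve's first inflection.
2. If tissue persists, high-pass near 50 Hz. Go lower to retain axial flow under 2.5 mm/s.
3. Subtract the standard deviation of vitreous intensity from all intensities.
4. Split flow directions by temporal frequency sign, and localize each with a Gaussian kernel, without a limit that frames routinely hit.
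5. Link by optimal assignment, keeping tracks of at least 10 consecutive frames.

Choose your test once the vitreous is nearly empty and the layers are distinct. Label any remaining zeros "not reconstructed" until you have checked filtering, plane, sensitivity and perfusion.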